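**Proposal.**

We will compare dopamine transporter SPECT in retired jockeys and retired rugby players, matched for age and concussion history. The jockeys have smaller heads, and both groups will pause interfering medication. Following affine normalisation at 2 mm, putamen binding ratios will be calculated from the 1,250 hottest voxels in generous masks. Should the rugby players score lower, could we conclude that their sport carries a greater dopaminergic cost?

**Review.** Not from this analysis. Your groups differ in physique as well as exposure, and a measure that tracks a background trait can rank groups by that trait. Plant breeders meet this when the least stunted Arabidopsis families carry the most Verticillium fungus, probably because both outcomes follow developmental speed.

Your background trait is cranial volume. Normalisation will leave the jockeys with relatively large striata, of which 1,250 voxels capture only the most intense portion. Their ratios will be raised relative to the rugby players', yielding your proposed result even with equally healthy brains.

Please revise the sampling. The striatum scales as approximately intracranial volume^0.4, so its normalised volume is proportional to DET^0.6, where DET is the native-to-template determinant. Use round(1250 × DET^0.6) voxels on each side, in masks comfortably larger than the highest count. Report the regression of binding ratio on DET within each group, before and after. The slope should weaken without disappearing, so a small residual group difference will still need testing at comparable DET.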